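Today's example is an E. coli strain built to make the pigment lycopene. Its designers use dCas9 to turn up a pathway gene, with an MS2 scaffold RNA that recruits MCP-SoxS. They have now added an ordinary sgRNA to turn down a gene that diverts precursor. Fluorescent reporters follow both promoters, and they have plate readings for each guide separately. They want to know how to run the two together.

Both readings depend on one pool of dCas9. A plain sgRNA appears to capture it better than the scaffold RNA does, so it can erase much of the activation, even without a target. Give both guides the same MS2 scaffold. Aim the activator about 81 bases upstream of the transcription start and the repressor downstream of the promoter, where it still represses despite recruiting SoxS. The affinity difference is inferred and results vary between labs, so confirm repression at your site and check that inducing a targetless version leaves activation unchanged.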